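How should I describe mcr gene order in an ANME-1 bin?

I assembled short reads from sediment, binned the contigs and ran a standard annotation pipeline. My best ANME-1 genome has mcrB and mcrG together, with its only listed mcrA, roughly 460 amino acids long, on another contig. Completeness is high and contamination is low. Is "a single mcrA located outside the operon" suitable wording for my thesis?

Hold off, because you may have two copies. Some ANME-1 keep a normal mcrBGA operon and also carry an isolated mcrA about 100 codons shorter. Their similarity may break the assembly inside the operon copy, leaving a stub that the gene caller ignores. Neither quality scores nor searches of predicted proteins will reveal it.

The most useful test is to cut out everything between mcrG and its contig end and run blastx against full-length ANME-1 McrA. Try nucleotide alignment for very short stubs. Next, view your annotated gene in a genome browser. Is it clear of both contig ends and flanked by XerC/XerD-type integrases?

Place both sequences on a full-length reference. Complementary pieces ending at contig boundaries suggest one split gene. Pieces that cover the same region, beyond assembler overlap, and have different neighbors suggest two loci. Check junction reads, the graph and bin membership.

With both a stub and an integrase-flanked copy, write "a probable mcrBGA operon interrupted by assembly, plus a separate truncated mcrA." Without enough DNA to search, write "copy number unresolved."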